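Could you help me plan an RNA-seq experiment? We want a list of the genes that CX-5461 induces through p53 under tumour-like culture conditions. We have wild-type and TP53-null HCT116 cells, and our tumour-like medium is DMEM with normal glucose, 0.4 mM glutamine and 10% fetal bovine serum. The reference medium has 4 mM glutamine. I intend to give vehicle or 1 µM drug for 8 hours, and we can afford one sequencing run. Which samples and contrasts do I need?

Settle the dose before making libraries. At 0.4 mM glutamine, p53 induction by 1 µM CX-5461 is suppressed, so your list could be nearly empty even though the pathway works. In HCT116 cells without glutamine, that dose fails even to lower pre-rRNA, although the ribosomal proteins uL5 and uL18 are still made. Raising it to 10 µM restores both responses, which makes that the first dose to try in your medium.

1. Set up a pilot with wild-type cells, giving them 16 hours in each medium.

2. Treat for 8 hours with vehicle, 1 µM or 10 µM CX-5461. Add wells with the MDM2 inhibitor AMG 232 to show that p53 can accumulate.

3. Immunoblot for p53 and measure pre-rRNA by RT-qPCR of the 5′ external transcribed spacer. Normalise to each medium's own vehicle, so that an effect of the medium is not credited to the drug.

4. Choose the dose from the low-glutamine samples. Stay at 1 µM if pre-rRNA falls and p53 rises. If that takes 10 µM, adopt it or titrate down to the lowest dose that does both.

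5. Resolve any other pattern before sequencing. A fall in pre-rRNA alone calls for examining translation and the AMG 232 lane. A rise in p53 alone calls for γH2AX measurement. With no response at all, test the stock and nascent RNA synthesis.

6. Sequence both genotypes in both media, with vehicle and the chosen dose, in at least three independent replicates. Use the same dose throughout.

7. Within each medium, test the genotype-by-treatment interaction, which is the drug's log fold change in wild-type cells minus that in null cells. Then compare this interaction between media.

At 10 µM, DNA damage might contribute to p53 activation, so reserve the term nucleolar stress for a response shown to require uL5/uL18. Report your list as the p53-dependent CX-5461 response at the dose your pilot selects.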